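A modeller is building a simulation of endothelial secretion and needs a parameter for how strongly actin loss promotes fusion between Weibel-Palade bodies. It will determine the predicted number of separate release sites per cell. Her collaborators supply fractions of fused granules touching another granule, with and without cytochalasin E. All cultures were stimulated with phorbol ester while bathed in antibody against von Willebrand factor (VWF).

Let b be the baseline fraction. Antibody traps cargo, adding a. Actin disruption adds d. Together they add a further i, probably because retained VWF stalls clathrin-mediated retrieval.

Her comparison therefore gives (b + a + d + i) − (b + a) = d + i.

The interaction survives subtraction and can dominate, since cytochalasin alone can hold granules open for minutes with d near zero. To isolate d, repeat both arms without antibody, labelling VWF after fixation without permeabilisation. Their difference belongs in the simulation. Evidence for a negligible d is limited, so measure it.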